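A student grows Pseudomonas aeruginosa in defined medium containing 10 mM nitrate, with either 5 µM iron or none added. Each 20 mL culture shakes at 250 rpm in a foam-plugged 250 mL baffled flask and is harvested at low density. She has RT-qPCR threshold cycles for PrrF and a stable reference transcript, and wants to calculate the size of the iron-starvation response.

Compare the two conditions directly, using ordinary relative quantification.

With efficient amplification, product doubles each cycle, so starting abundance is proportional to 2^(−Ct). Dividing by the reference cancels RNA input, giving 2^(−ΔCt), where ΔCt = Ct(PrrF) − Ct(reference). Dividing one condition by the other gives:

Fold induction = 2^[ΔCt(with iron) − ΔCt(without iron)].

This ratio reflects iron scarcity provided that deprived cells can respond. That premise can fail during anaerobic nitrate respiration, where omission nearly halts growth yet hardly raises PrrF or pvdS, possibly because that metabolism demands so much iron. Neither stunted growth nor low cellular iron then demonstrates a response. Adding the Fe(II)-binding protein calprotectin to replete medium instead allows growth and strong induction, although labs' experiences vary.

Her cultures contain nitrate, but they are shallow, dilute, and shaken in air. They respire oxygen, so the premise holds: falling iron releases repression by Fur, and PrrF accumulates. She can use the formula as it stands, checking that her primers amplify efficiently and that induction appears in each biological replicate.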